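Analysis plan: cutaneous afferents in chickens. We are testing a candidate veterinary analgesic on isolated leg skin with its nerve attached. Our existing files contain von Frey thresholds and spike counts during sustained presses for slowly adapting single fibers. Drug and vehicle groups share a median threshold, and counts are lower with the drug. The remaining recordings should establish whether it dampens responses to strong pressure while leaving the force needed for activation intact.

**Primary endpoint.** Threshold will be the measured force at the first evoked spike during a continuous, feedback-controlled ramp. Filament medians cannot establish preservation, because adjacent filaments differ roughly 1.5- to 2.5-fold and a substantial rise can fit between them.

**Acquisition.** We will center the probe on each fiber's most sensitive spot and pilot 0 to 100 mN over 10 seconds, slowing the ramp if spikes begin almost immediately. Tip and rate will then be fixed. Separate 10-second steps will measure firing.

**Decision rule.** For each fiber class, we will estimate the drug-to-vehicle threshold ratio. We will declare preservation only if its confidence interval lies within our chosen margin of 0.8 to 1.25. Silent fibers will be retained as having thresholds above the maximum. Filament values will be analyzed separately.

**Supporting analysis.** We will plot firing against force minus individual threshold. Convergence would favor a threshold shift, whereas a shallower drug slope would favor reduced gain.

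**Uncertainty.** Evidence that ramps are more sensitive is indirect, so we will apply both methods to a subset of fibers.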